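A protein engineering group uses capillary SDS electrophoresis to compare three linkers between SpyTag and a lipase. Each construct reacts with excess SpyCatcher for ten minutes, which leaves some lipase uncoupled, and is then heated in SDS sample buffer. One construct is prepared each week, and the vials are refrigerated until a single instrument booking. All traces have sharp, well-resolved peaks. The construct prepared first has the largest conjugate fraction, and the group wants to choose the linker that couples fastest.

**Does the first linker win?**
That is unknown. Limited evidence suggests that coupling can continue after heating in SDS, and its vial waited longest. A capillary, like a gel, counts conjugate whenever it formed.

**Would reheating rescue the vials?**
No, the bond is irreversible. These readings are upper bounds on ten-minute coupling.

**How should the group repeat the comparison?**
It should time each reaction so that injection immediately follows denaturation, avoiding an autosampler queue. Any unavoidable wait must first be validated by comparing held and immediately injected aliquots of an incomplete reaction.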